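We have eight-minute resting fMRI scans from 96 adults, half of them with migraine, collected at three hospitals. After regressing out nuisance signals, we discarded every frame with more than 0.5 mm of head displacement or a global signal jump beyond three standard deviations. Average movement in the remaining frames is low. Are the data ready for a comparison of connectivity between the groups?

Start with a scan of T frames, of which S are discarded. Connectivity and mean displacement M are both computed from the T − S survivors. Since every survivor moved at most 0.5 mm, M stays small however large S becomes. Frames lost to signal jumps need not involve movement at all.

Connectivity, however, can depend on S, because fewer frames give noisier estimates and artefact may linger beside the cuts. It follows that connectivity can be unrelated to M while still tracking data loss. We must therefore test M, S and the retained proportion P = (T − S)/T. With equal scan lengths, the last two tests are equivalent.

Within each hospital, correlate each measure with every connection across participants, giving a density of correlations f. Shuffle the measure among participants repeatedly to obtain the chance density g. Their overlap is ∫ min(f, g) dr, and the conventional target is above 95% for all three.

Any failure means revisiting denoising or exclusions and retesting before comparing groups. Passing indicates little widespread linear dependence, although individual connections may still be affected.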